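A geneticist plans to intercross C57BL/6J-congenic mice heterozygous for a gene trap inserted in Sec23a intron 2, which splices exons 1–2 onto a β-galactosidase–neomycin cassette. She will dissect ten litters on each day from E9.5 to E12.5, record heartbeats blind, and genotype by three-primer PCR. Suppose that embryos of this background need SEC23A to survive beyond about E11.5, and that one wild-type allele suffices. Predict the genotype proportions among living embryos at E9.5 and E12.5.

If I follow a homozygous embryo from fertilisation, it starts with some maternal SEC23A, which is diluted as its cells divide. Its own transcripts splice from exon 2 into the cassette, leaving out nearly all of the coat protein. Its paralogue SEC23B can support export from the endoplasmic reticulum, and on the stated assumption the embryo should still have a beating heart at E9.5. Around E11.5 that support is no longer enough, while its heterozygous neighbours carry on normally.

Could it escape by splicing around the trap? The downstream exons are still there, so this is possible. However, it would need enough normal protein to sustain development, and a trace would be unlikely to do that. These cassettes carry a strong splice acceptor and a polyadenylation signal, and nothing here points to a bypass. I expect a null or nearly null allele.

Next, the embryo loses its maternal oxygen supply and waits in a dish. Cooling can stop a healthy heart within minutes, so it could be alive in the uterus but scored as dead. To distort the proportions, though, this would have to affect mutants preferentially, which seems unlikely two days before they fail. Prompt scoring in warm medium keeps that effect small. By E12.5, a homozygote has been dead for up to roughly a day and is starting to be resorbed. Maternal tissue could make its remains type as heterozygous, but without a heartbeat it is already outside the living count.

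I therefore predict that living embryos at E9.5 will be about 25% wild type, 50% heterozygous and 25% homozygous. At E12.5 they should be about one-third wild type and two-thirds heterozygous, with essentially no living homozygotes. The missing quarter should appear as dead embryos or resorptions.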